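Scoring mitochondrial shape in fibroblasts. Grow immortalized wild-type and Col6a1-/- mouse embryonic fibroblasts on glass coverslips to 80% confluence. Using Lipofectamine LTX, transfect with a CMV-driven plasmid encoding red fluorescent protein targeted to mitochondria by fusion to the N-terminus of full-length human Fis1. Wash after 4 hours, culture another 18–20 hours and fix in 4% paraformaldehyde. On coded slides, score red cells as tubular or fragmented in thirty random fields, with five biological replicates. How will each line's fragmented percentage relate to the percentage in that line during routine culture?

Mitochondrial shape reflects a balance of fission and fusion that can shift within minutes to hours, so the score represents routine culture only if labelling leaves that balance alone. Lipofection can stress cells, but a wash and overnight recovery would usually keep that effect modest, and red fluorescent protein carrying only a short matrix-targeting sequence is generally well tolerated.

This construct, however, contains full-length Fis1, an outer membrane protein whose overexpression fragments mitochondria and can cluster them around the nucleus. The N-terminal tag leaves its C-terminal membrane anchor intact and cannot be assumed to inactivate it. Nearly a day of CMV-driven expression is ample time for it to act, and because only red cells are scored, every cell counted carries extra Fis1.

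Giving both lines the same plasmid does not protect the comparison. Pushing both towards complete fragmentation could hide a real difference, while unequal expression or sensitivity to Fis1 could create one. Coding and replication correct neither problem. To measure the resting state, immunostain untransfected cells for TOM20, or use a matrix-targeted reporter checked against that stain.

As written, the protocol will most likely overestimate the fragmented percentage in both lines, perhaps greatly and by different amounts, so neither the values nor the gap between them can be taken to represent routine culture.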